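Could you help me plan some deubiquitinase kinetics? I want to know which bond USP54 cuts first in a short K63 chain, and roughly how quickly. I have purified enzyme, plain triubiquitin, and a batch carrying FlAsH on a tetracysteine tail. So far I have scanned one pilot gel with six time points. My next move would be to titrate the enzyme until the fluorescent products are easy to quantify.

Your fluorescent bands come from enzyme working in the presence of dye, so they record any effect that dye has. FlAsH reduces USP54 activity, and your titration would build that loss into the assay unnoticed.

First, make new triubiquitin whose proximal unit ends in a tail with one cysteine. Couple TAMRA–maleimide there, quench, and purify away leftover dye. Next, run it beside your plain chains in matched reactions, checking by Coomassie that both disappear equally fast. Finally, choose the enzyme concentration from the plain chains, and collect your cleavage data with the TAMRA batch.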